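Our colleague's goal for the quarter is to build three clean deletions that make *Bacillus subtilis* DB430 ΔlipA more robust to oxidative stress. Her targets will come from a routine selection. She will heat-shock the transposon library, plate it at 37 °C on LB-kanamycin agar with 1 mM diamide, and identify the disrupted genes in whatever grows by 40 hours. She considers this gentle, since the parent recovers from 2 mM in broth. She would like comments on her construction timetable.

The timetable depends on colonies that will not appear. Halving the broth dose is far too small a cut, because the heat-shocked library leaves these plates empty for 40 hours even at a fifth of it. She should first spread her real library, heat-shocked and at screening density, on fresh LB-kanamycin plates containing 0, 100, 200 and 400 µM diamide. The right dose is the one giving sparse, discrete colonies, which should be near 200 µM. Add two days for this titration, and select deletion targets from a screen run at that dose.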